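Differences that open early can close again before anyone measures them. Today's reading gave me an example from insect rearing. Bulk moist feeds generate heat at different times, probably from microbes and growing larvae, so two diets can be far apart in temperature midweek and similar at harvest. No number of final readings recovers that history, whatever the system.

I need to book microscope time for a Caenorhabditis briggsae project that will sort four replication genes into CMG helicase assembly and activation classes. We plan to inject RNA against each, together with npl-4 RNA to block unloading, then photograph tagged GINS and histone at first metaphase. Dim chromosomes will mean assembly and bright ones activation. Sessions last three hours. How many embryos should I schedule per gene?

Any sample size assumes that the classes still differ when I look, and I'd be looking long after they diverged. Early GINS binding is my midweek temperature, and metaphase my harvest. In C. elegans, losing the activator SLD-2 permits that binding but leaves little mitotic CMG, possibly because unactivated complexes don't last. If C. briggsae behaves similarly, more embryos would only make me surer of a false assembly call. And whereas feed can be probed at any time, bound GINS stands out only while chromosomes are condensed.

Dim metaphase chromosomes fit either defect, so I'll book a pilot first. It should establish by EdU labelling whether replication starts before the meiotic chromosomes decondense. If so, I'll schedule movies from the end of meiosis II, without npl-4 RNAi. During prolonged condensation, absent GINS should indicate failed assembly, assuming normal licensing and nuclear GINS, while retained GINS should indicate failed activation. I'll calculate embryo numbers from the spread of chromosome-to-nucleoplasm ratios in untreated, cdc-45-depleted and mcm-10-deficient controls at that stage.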